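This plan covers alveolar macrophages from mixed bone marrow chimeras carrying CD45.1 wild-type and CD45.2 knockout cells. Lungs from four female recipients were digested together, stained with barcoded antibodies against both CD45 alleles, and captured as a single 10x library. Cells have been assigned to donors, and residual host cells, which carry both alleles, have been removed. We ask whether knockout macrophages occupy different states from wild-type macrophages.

The natural first choice is to subcluster after routine gene exclusions and compare genotypes, and we will do exactly that. Had each genotype been captured separately, Cmss1 and Cdk8 could have risen throughout one library and imitated a knockout state. We would then have sought shifts shared by unrelated cell types and excluded the suspects with Gm42418 and Malat1. Our genotypes share one digestion and one library, which removes that explanation. We will select 2,000 variable genes, run PCA, cluster, and report each cluster's markers and genotype composition for this pool.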